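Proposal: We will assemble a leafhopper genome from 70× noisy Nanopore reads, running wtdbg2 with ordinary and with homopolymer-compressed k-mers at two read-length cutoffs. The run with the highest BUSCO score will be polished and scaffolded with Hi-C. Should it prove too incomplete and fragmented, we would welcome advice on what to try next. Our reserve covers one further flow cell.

Review: Your selection reduces each attempt to a single number. When procedures have different blind spots, that number says how much each missed, but not whether they missed the same things. Your seed types probably detect different read overlaps, so a rejected run could contain the very sequence you would be buying a flow cell to find.

In aphid data, these two kinds of run can recover different genes and break in different places, and their merge can beat both. For a leafhopper this is only a suspicion, but it is cheap to test. List the BUSCO genes complete only in the best run of the losing seed type, and align its contigs across the winner's breaks. If it adds genes or joins, use quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50. Compare all three before polishing, and keep the merge if completeness and contiguity rise without appreciable extra duplication or an implausible size.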